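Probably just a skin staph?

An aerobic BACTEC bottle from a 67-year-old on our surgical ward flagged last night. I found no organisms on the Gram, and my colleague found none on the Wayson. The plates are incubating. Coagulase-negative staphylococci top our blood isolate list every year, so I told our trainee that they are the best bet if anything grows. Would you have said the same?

Best answer: The blank Wayson after a blank Gram changes the bet. Those staphylococci are rarely missed twice, while yeasts escape often enough to outweigh their rarity. Your plates will probably stay clear, but if something grows, the odds are roughly even that it is yeast, usually Candida albicans. Keep candidemia in mind.

Those odds are not well established across laboratories, so check yours. For each organism group, tally Gram detections, Wayson-only detections and double misses. Divide double misses by that group's total for its miss rate, and by all double misses for your trainee's answer.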